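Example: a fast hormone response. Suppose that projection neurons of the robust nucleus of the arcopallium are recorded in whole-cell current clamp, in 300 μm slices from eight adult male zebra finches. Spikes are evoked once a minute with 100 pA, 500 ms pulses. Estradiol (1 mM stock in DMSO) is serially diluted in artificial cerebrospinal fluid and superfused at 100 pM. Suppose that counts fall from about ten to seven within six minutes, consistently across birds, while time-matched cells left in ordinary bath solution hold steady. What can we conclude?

I want to know what the treated cells experienced that the controls did not, apart from estradiol. The first difference is DMSO, since the controls sat in ordinary bath solution and any solvent effect would not cancel. DMSO can alter membrane properties and firing, generally at tenths of a percent or more. Here, though, going from 1 mM to 100 pM is a ten-million-fold dilution, which leaves 0.00001% DMSO, or about 1.4 μM. That is ten thousand times below the 0.1% commonly used as a vehicle. For this trace to remove three spikes in ten, DMSO would need a potency quite unlike its known behaviour, so I can set it aside.

Next I wonder about rundown, because whole-cell recording dialyses the cytoplasm and spike counts can drift within minutes. That error really should cancel. The time-matched cells undergo the same dialysis and stimulation over the same period, and they hold steady.

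The remaining difference is the solution change itself. A shift in temperature or flow could alter firing, but it would have to be substantial, sustained and in the same direction across birds to produce a 30% fall. With essentially identical saline running through the same perfusion system, I have no reason to expect that. Switching controls to a vehicle reservoir would be tidy, but I would not expect it to change the result.

I conclude that estradiol, at a nominal 100 pM, rapidly reduces evoked firing in these adult male projection neurons, by about 30% at this current step. Six minutes is too fast for a conventional transcriptional response to be likely, so the timing points to membrane-initiated signalling. The experiment does not identify the receptor, or tell me whether the hormone acts on the recorded neuron or through its inputs. Receptor antagonists and synaptic blockade would address those next questions.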